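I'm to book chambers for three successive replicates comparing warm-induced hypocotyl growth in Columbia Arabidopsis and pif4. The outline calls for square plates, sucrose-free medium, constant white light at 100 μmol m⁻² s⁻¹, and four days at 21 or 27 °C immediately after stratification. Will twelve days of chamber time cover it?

Booking fixes when the stimulus starts, under a background chosen separately. But responsiveness can depend on timing and background jointly, and repeating a poor combination just repeats a weak signal.

With this much constant light from germination, Columbia gains only around 20% in the warm. I'd have little response for pif4 to lose, and might understate its defect.

So I need to settle brightness, schedule and photoperiod in one decision. Twelve days will do if I can dim to about 10. Staying at 100 means four days at 21 °C for everything, then four with half the plates at 27 °C, which gives a very strong response. Whether age or temperature history is responsible isn't known. Bright 8-hour days can work too, at a week per run. I'll take the transfer schedule, with at least 30 seedlings per group, and book 24 days, plus eight beforehand to pilot it under our lamps.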